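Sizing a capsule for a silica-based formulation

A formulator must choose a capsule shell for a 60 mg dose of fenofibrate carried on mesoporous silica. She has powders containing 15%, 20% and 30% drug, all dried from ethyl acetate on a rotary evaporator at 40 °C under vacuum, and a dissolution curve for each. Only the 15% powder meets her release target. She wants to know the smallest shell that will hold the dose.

The shell should wait, because her process may be forcing a 400 mg fill where 200 mg would serve. Cool vacuum evaporation can leave fenofibrate crystals and markedly slow release. Hot solvent probably keeps the drug dissolved while it enters the pores, and temperature can outweigh solvent choice. Before accepting less drug, she should remake the 30% powder, boiling off the ethyl acetate at 77 °C in a vented evaporator at atmospheric pressure. Only after the liquid disappears should she dry below 10 mbar for 30 minutes. She can then check residual solvent, repeat dissolution and size the capsule.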